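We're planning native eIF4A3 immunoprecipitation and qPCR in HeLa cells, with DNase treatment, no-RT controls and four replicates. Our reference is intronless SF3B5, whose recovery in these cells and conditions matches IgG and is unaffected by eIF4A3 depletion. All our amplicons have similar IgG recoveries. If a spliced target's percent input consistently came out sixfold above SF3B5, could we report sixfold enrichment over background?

**Best answer:** Genomic DNA is the first suspect with any single-exon amplicon, but your DNase and no-RT controls cover it. The subtler issue is dividing by something that contains real signal, as when a supposedly harmless fluorescent tag kills fragile cells and so disguises a test protein's toxicity.

This can happen with the exon junction complex, since eIF4A3 and Casc3 crosslink to intronless RNAs as a class. Findings vary among labs, so each reference needs validating.

To deflate your ratio, though, SF3B5 would have to be recovered above background. Yours matches the control antibody and ignores depletion under this very protocol, which is exactly the validation required. Keep it, analyse log ratios across the four replicates, and report about sixfold enrichment.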